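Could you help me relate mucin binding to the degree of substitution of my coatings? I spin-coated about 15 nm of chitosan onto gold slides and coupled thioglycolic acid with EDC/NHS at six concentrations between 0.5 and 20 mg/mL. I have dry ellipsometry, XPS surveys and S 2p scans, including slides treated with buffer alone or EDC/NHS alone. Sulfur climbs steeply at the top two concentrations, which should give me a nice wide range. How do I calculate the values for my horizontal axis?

First find out which slides are still coated. Your chitosan is only adsorbed, and excess thiol can apparently displace it by binding gold. That steep climb could mean you would be measuring mucin on exposed, thiol-covered metal.

1. Compare each thickness with the buffer control. Being thinner than only the EDC/NHS control may just mean fewer EDC adducts.
2. Quantify the surveys with Au 4f included. Intact films should show less than about half a percent gold. Drop slides that have thinned as gold has risen.
3. Fit S 2p near 162 eV (gold thiolate), 164 eV (thiol or disulfide) and 168–169 eV (oxidized sulfur or MES residue). Drop any slide with thiolate. Its absence does not rescue a thinned film, because thinning shows first.
4. For the survivors, plot mucin binding against total sulfur × the 164 eV area fraction, your measure of loading.

Assign no degree of substitution to damaged slides, even after subtracting thiolate, since the remaining sulfur may not be on chitosan. Your range may shrink, but it will describe real coatings.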